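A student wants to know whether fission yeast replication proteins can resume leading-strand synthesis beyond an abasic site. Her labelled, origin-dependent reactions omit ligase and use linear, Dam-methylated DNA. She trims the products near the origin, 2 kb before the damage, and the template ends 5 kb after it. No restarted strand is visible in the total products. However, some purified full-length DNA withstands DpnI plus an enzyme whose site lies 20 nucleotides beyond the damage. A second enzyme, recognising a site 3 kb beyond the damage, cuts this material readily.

**1. Has she demonstrated re-priming?**

No. Lagging-strand daughters can escape cleavage so close to the lesion position. They are also double-stranded 3 kb downstream, so they would give both of her observations.

**2. How should she rebuild the assay?**

She should install unique sites for three duplex-specific enzymes about 20, 50 and 85 nucleotides past the damage. Re-priming gaps can span all three, while the outer cuts remove most contaminants. She then treats full-length DNA with DpnI and one, two or all three enzymes, working outward. The spacing comes from qualitative evidence in a single yeast system, so she must calibrate it herself.

**3. What would count as a positive result?**

On a native gel with a denaturing second dimension, the resistant band should release a 2 kb stalled strand and a restart strand just under 5 kb. Both must vanish without damage and without an essential firing factor. Fragments of a few hundred nucleotides betray lagging-strand daughters. She should adopt the narrowest window that eliminates these while preserving both long strands, accepting that shorter gaps go uncounted.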